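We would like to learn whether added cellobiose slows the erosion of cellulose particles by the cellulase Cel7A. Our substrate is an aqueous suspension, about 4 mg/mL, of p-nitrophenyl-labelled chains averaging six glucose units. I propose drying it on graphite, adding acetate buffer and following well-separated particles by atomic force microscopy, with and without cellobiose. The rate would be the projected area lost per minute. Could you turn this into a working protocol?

Change the support to mica and follow overlapping aggregates. On graphite, this cellulose gives round features with poorly tracked edges after drying and rehydration, so their areas cannot support a rate. Their height will not warn you, since both they and single sheets on mica are roughly 4 nm high. Mica gives usable time-lapse images, but its isolated sheets barely degrade with Cel7A.

1. Spread 60 µL of your suspension over about 1 cm² of freshly cleaved mica and air-dry it for 16 hours at room temperature.
2. Rinse with deionised water and gently blow away the droplets with carbon dioxide.
3. Paint a nail polish border, let it set, and add 220 µL of 50 mM sodium acetate, pH 5.0.
4. Image in tapping mode with a probe of about 0.25 N/m and 5 nm tip radius.
5. Rescan before adding enzyme. If outlines change, try a lower force first. Take several height profiles across each isolated sheet to describe the starting material.
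6. Add Cel7A and follow aggregates on separate preparations with and without cellobiose, keeping the enzyme dose and imaging settings the same.
7. Inspect successive frames before calculating area loss. The tip occasionally shifts sheets within aggregates, and those movements must not count as digestion.

Report the rates as applying to mica-bound, dried and rehydrated aggregates.

The scientist replies, "Does anybody actually know why graphite does that?"

The explanation hasn't been pinned down. The two surfaces might rearrange the cellulose or pick up different assemblies, or the round objects might be nanobubbles or drying residue. Whichever it is, you need edges that you can follow from frame to frame, so run both conditions on mica.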